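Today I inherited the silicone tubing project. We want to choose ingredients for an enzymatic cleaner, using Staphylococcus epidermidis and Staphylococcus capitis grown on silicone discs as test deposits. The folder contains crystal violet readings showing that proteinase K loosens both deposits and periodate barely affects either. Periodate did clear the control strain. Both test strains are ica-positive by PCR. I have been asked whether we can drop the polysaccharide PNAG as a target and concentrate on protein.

I can't drop it on this evidence. Periodate can leave S. epidermidis attached even when PNAG holds it together, probably because oxidizing the sugar rings leaves the chain unbroken. Clearing the control only shows that the control is susceptible. Protein evidently matters, but both polymers could be needed. For now I'll write "protein contributes; PNAG undetermined, possibly mixed".

What I need most is dispersin B, which cuts PNAG itself. I'll expose washed replicate discs to 20 µg/ml for 30 minutes at 30°C. A second set will get proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5. A third will get 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5. Those two sets need two hours at 37°C, and every treatment needs its own buffer control.

After staining, I'll subtract sterile-disc blanks and compute percent removed as 100 × (1 − treated/control), provided the starting deposit is well above background. Replicate scatter and known PNAG-dependent and PNAG-independent strains will tell me what counts as removal.

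PCR doesn't establish production, so I'll also boil equal amounts of cells for five minutes in 0.5 M EDTA, digest the supernatants with proteinase K, and probe dots with anti-PNAG antibody.

If both enzymes strip a deposit, it is mixed. If only dispersin B does, it is PNAG-dependent. Either way, PNAG stays a target. Removal by protease alone means PNAG-independent if the blot is negative, and PNAG present without a proven structural role if it is positive. Periodate removal with negative dispersin B and blot results would suggest another carbohydrate. If nothing comes off, the question stays open.

Some labs never encounter this resistance, and I can't assume it extends to S. capitis or silicone. My check will be whether any blot-positive deposit survives periodate yet detaches with dispersin B.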